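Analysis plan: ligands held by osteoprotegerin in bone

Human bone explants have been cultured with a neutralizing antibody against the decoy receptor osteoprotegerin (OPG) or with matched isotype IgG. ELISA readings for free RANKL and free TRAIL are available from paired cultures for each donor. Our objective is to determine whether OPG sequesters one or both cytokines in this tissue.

Ignoring turnover, each increase approximates the bound pool multiplied by the fraction displaced. Because the antibody might release only one cytokine, we will measure displacement before interpreting either response.

Blocked, OPG-coated wells will be preloaded with RANKL or TRAIL, initially at 2 ng/ml for two hours at room temperature. They will then receive ligand alone, ligand with isotype, or ligand with antibody for six hours. Ligand concentration will remain constant, and antibody doses will bracket the explant exposure. After washing, retained ligand will be detected with biotinylated anti-ligand antibody and streptavidin-HRP. Displacement will be calculated from unsaturated, background-subtracted readings as 1 − (antibody / isotype).

Each ELISA must also show an unchanged standard curve with antibody added and a signal approaching background with excess OPG.

Displacement with a rise in culture will support sequestration, without establishing pool size. Displacement without a rise will suggest a small pool or rapid clearance. An unchanged cytokine without demonstrated displacement will be reported as inconclusive, and its complexes with OPG will be measured directly.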